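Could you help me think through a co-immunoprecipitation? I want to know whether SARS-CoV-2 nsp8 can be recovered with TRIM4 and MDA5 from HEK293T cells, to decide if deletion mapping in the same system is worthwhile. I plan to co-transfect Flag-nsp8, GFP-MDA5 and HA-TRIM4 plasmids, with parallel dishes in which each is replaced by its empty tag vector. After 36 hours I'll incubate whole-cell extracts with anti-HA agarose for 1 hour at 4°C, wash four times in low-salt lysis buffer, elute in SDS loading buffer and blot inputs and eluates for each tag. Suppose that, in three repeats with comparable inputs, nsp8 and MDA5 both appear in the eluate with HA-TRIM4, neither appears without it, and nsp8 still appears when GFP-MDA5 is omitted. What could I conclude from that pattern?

You could conclude that nsp8 and MDA5 are each recovered specifically with TRIM4 in this system, and that nsp8 recovery doesn't require co-transfected MDA5. That is enough to justify deletion mapping.

The dishes without HA-TRIM4 show that neither protein simply sticks to the anti-HA agarose under your wash conditions, and the comparable inputs rule out poor expression as the reason for their absence. Recovery of nsp8 without GFP-MDA5 shows that the added MDA5 isn't a necessary bridge. The association could be direct or involve another component of the extract, and TRIM4 could hold the two partners in one complex or in separate ones.

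Tagged, overexpressed proteins can form associations that wouldn't occur at native levels, which would matter if you were claiming that this happens during infection. Your decision, though, is whether there is a reproducible association to map in these same cells with these same tags and expression conditions, and three consistent repeats would answer that.

I would start with the nsp8 and TRIM4 pair, leaving out GFP-MDA5 for simplicity. Make HA-TRIM4 constructs lacking the RING, B-box, coiled-coil or PRY/SPRY region, and run full-length TRIM4 and empty vector alongside them. Compare nsp8 recovery relative to the amount of each bait captured, and then test whether the region whose deletion abolishes recovery can pull down nsp8 by itself.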